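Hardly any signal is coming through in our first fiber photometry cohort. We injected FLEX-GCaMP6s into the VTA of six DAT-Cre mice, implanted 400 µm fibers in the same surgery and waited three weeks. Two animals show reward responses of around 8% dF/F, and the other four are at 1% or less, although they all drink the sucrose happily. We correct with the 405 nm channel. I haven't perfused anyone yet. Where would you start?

I'd start with fiber placement relative to the expression. Two good animals show that the virus, rig and task can work, and a fiber collects mostly from within a few hundred microns of its tip, so a small miss in the VTA loses nearly everything. Histology will settle it, but do the live checks first.

1. Check the optical connection. Record a good and a poor mouse back to back with the same cord, cleaned ferrules and a fresh sleeve, at about 30 to 50 µW of blue light at the tip. A gap between ferrules costs a lot of signal.

2. Look at the raw 470 and 405 nm traces separately. If transients appear at 470 but vanish after correction, the fit is at fault, so detrend each channel and refit using robust regression. Prebleaching the cord for several hours also reduces background that dilutes dF/F.

3. Give unexpected rewards and align to the first lick, since well-predicted sucrose evokes little response at delivery. Spontaneous transients without a reward response suggest a task or subregion issue. A completely flat trace suggests placement or expression.

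4. Retest at five weeks, as expression can still be rising at three. Regenotype the four in the meantime, because a Cre-negative mouse would look just like this.

5. Perfuse those that stay flat, ideally with one good animal, and stain for GFP and TH. Postfixing the head overnight with the fiber in place keeps the track clear. Good expression away from the tip means a fiber miss, while little or none in a Cre-positive mouse means a failed or misplaced injection.

For the next cohort, typical coordinates are AP −3.2, ML 0.5 and DV −4.4 mm from the skull at bregma, adjusted to your histology. Level the skull carefully, inject about 500 nl at 100 nl/min, wait ten minutes, and set the fiber 100 to 200 µm above the injection. If placement remains unreliable, inject first and implant three weeks later while watching the fluorescence rise.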